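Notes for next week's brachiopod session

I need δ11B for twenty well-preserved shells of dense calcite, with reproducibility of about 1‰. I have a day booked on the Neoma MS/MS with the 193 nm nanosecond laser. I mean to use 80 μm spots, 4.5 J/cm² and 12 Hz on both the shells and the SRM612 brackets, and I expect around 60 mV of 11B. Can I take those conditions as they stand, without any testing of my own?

I can rely on this choice of conditions. On this system, matching beams and laser settings at these values gives means that agree with reference values within uncertainty. My expected signal also clears the roughly 40 mV at which reproducibility typically becomes better than 1‰. I don't have a method to develop, but I will include a carbonate standard, because the glass alone can't show that my session's carbonate values are accurate.

What matters most is keeping the beams within 10 μm of each other all day. If a shell gives a weak signal, I'll be tempted to widen its spot and leave the glass alone. That raises δ11B on this instrument. From a plasma-loading model or from Neptune behaviour I would have guessed a fall, so I'd even misjudge the direction. The rise might come from coarser aerosol, or from loading acting differently here, but matching avoids it either way.

First, then, I'll save one laser preset and assign it to everything. I'm already at 80 μm, so any further enlargement has to apply to both materials and pass an accuracy check beforehand.

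Second, checking our own set-up takes only nine carbonate spots and their brackets. With the glass held at 80 μm, I'll measure a homogeneous, boron-rich standard at about 57, 80 and 113 μm, going through that cycle three times. That covers half, equal and double the area.

Third, I'll subtract the accepted δ11B from each mean. If I subtracted my 80 μm mean, my chosen setting would pass automatically.

Fourth, I'll look at how the shells ablate. If any go very fast, I'll confirm accuracy at matched beams with a standard that behaves like them.

I'll keep the planned settings, put the standard at the start of the queue, and run all twenty shells once its matched-beam mean agrees within uncertainty.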